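When the same animals are tested after both cold and warm acclimation, the order can change the cold result, even with a month to acclimate. In the killifish Fundulus heteroclitus, fish first acclimated and tested at 28°C have a critical thermal maximum (CTmax) about 1°C higher after at least four weeks at 12°C than fish tested cold first. Their metabolic rate in the cold is also lower. At the warm temperature, the two orders do not differ detectably in either trait. Watch for this whenever a cold measurement follows warm acclimation and testing.

The usual design counterbalances order, allows equal time in each direction and pools the results. That does not cancel an effect confined to one temperature. Warm-first fish show a smaller cold-to-warm rise in CTmax and a larger one in metabolic rate, so pooling makes your schedule look like individual differences in plasticity. The distortion is large for CTmax and smaller for metabolism, although individuals still vary within each order.

Possible explanations are that acclimation from warm to cold is slow, or that a near-lethal CTmax trial in warm-acclimated fish causes lasting heat hardening. Alternatively, cold-first fish coming from winter holding conditions may retain a winter state.

Before committing to a schedule, keep about 15 fish cold while 15 matched fish go through warm acclimation, a warm CTmax trial and your planned cold period. Measure both groups in the cold on the same days, and calculate a confidence interval for the gap.

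If the schedule needs changing, two remedies are the first to try, though neither is proven. To compare individuals, test them all cold first after a long cold hold, about eight weeks, then again after about four weeks warm. If you need both orders, extend the warm-to-cold period to six to eight weeks, minimize earlier warm CTmax trials, and confirm in spare fish that the gap closes. Either way, keep constant-temperature controls to detect time and retesting effects.

For data with both orders, a workable analysis is to fit a temperature-by-order interaction, contrast the orders at each temperature, and check your conclusions within each order. Agreement in the warm does not validate the cold values, and a gap in the cold does not tell you which order is unbiased.

The pattern is established for one species, temperature pair and schedule. With other animals or temperatures, run the check before trusting a month of acclimation. Keep your schedule if the interval excludes a gap large enough to matter. Otherwise, test cold first or lengthen the cold period.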